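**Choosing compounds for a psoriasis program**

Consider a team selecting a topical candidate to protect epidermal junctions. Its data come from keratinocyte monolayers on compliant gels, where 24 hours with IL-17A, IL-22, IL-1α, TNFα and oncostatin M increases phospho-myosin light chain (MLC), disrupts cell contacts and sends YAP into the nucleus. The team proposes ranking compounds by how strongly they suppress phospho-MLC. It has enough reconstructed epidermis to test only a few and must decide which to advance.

The ranking assumes that inflamed epidermis has excess phospho-MLC, and the first tissues should be spent testing that assumption. The same cytokines that elevate it in monolayers, including those on soft gels, can reduce it in stratified epidermis within 24 hours. The winning compound might therefore suppress something already depleted. A possible reason is that upper epidermal cells depend on junctions and differentiation, which inflammation compromises, while monolayers pull on enlarged matrix adhesions.

Start by staining healthy constructs for phospho-Ser19 MLC, typically strongest in basal cytoplasm, and phospho-Thr18/Ser19 MLC, which rings spinous and granular cells. Then apply each cytokine at 10 ng/mL, anticipating weaker signals and interrupted rings. Subtract background and express mean intensity relative to untreated tissue, both overall and layer by layer. Use independent pilot cultures to estimate the effect. Confirm that the stimulus was active through IL-8, CCL20 or IL-36γ induction and a phospho-MLC increase in monolayers treated alongside.

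Next, rank candidates on the outcome the program needs. Assess E-cadherin and β-catenin protein through 48 hours, since transcripts can miss their loss, and follow differentiation with keratin 10. Score YAP as background-corrected nuclear intensity divided by that of neighboring cytoplasm. Junction disruption and YAP entry transfer between the models and are useful endpoints, but neither is evidence of increased myosin phosphorylation.

Include reference inhibitors to distinguish junction protection from motor inhibition. Y-27632 would score well in the proposed screen, yet it damages monolayer junctions and promotes nuclear YAP, as does blebbistatin. Conversely, the ROCK2 inhibitor KD025 at 20 μM protects junctions and limits nuclear YAP without a clear change in diphosphorylated MLC in inflamed tissue. Off-target activity may contribute.

Advance compounds that preserve junctions in tissue. Because the reversal rests chiefly on immunostaining of one cell line, confirm it locally and avoid conclusions about force. When checking against paraffin biopsies, compare border patterns, as handling alters phosphoprotein intensity.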